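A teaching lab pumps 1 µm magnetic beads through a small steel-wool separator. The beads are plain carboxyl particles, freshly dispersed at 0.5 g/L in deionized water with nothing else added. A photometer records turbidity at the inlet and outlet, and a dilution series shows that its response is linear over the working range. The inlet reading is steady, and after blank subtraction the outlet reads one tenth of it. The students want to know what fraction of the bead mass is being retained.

Start with how the signal arises. For n particles per unit volume, each with extinction cross-section σ, turbidity is τ = nσ. If each particle has mass m, the mass concentration is c = nm, so τ = (σ/m)c. Turbidity therefore tracks mass as long as σ/m stays constant, which it does when particle size and medium are unchanged.

That condition can fail for RNA-loaded oligo(dT) beads. In deionized water they can form agglomerates of roughly 3–6 µm within minutes despite stirring, although they stay nearly single in high-salt binding buffer containing SDS. The agglomerates, probably linked through RNA, give less turbidity per gram and are easier to capture.

These students have plain carboxyl beads carrying no RNA, and such beads stay single in water. The factor σ/m is thus the same at both ends of the separator and cancels:

c(out)/c(in) = τ(out)/τ(in).

With equal inlet and outlet flows, the retained fraction is 1 − τ(out)/τ(in) = 1 − 0.10 = 0.90. The ordinary calculation holds, and they can report 90% retention for these beads at this flow rate.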